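Cells sorted as A2B5-positive and PSA-NCAM-negative from embryonic rat dorsal forebrain are mostly neurons, although the same surface profile yields glial progenitors from spinal cord. Stricter sorting keeps the neurons. A purity figure only shows that cells meet the rule, and new starting material may contain other cells that meet it.

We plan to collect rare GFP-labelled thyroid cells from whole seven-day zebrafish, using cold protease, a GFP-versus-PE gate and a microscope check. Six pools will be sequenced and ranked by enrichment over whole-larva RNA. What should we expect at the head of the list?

This sort also applies one rule to a varied mixture, so it will profile whatever qualifies. Digestive cells are the probable equivalent of the neurons, through autofluorescence or weak reporter activity. Even a small minority could supply false thyroid markers, because their transcripts are abundant and made nowhere else.

Be prepared for pancreatic enzymes above both stress genes and thyroid markers, however clean the gate and cells look. This is a risk and not a certainty, so check:

1. Pilot with qPCR for elastase, trypsin and chymotrypsinogen.
2. If they are enriched, remove the viscera or require a second label, which should reduce them.
3. Read down to the known thyroid markers, possibly past the first hundred genes, and verify candidates in situ.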